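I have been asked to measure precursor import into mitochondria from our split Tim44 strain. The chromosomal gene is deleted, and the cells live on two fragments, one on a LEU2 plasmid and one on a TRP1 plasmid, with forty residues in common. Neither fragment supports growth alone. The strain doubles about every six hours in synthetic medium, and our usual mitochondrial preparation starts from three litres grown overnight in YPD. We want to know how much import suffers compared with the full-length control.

YPD looks safe because the cells need both halves, but all they really need is Tim44 function. Recombination through the shared stretch could rebuild the gene and make one plasmid dispensable. Those cells would outgrow the rest, and I would underestimate the import defect. One night without selection can be enough to bring back full-length protein.

So I will omit both leucine and tryptophan from every plate, starter, preculture and main culture, including the last overnight. I will use 0.67% yeast nitrogen base, 2% glucose and dropout supplements at 30°C. The control gets both markers and the same medium.

Each stage takes the doubling time multiplied by log2(target OD/starting OD), so going from 0.1 to 0.8 needs eighteen hours. I will harvest in log phase and add flasks if I need more material.

The evidence for such quick reversion is thin, and a recombinant could keep both markers. I will therefore blot every preparation beside the control, using antibodies that recognise both fragments, and discard any containing full-length protein.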